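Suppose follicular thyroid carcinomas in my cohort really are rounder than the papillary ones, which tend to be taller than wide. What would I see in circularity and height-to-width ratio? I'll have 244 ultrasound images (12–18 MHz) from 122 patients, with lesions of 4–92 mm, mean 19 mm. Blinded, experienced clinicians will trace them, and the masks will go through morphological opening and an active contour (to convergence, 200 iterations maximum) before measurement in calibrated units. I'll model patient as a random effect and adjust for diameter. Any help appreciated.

The two measures capture different things. Circularity, 4πA/P², equals 1 for a circle and falls with elongation or an irregular margin, regardless of orientation. Height-to-width ratio records orientation and exceeds 1 for a taller-than-wide lesion. Circularity responds only weakly to elongation: a smooth ellipse with an axis ratio of 1.2 scores about 0.99, and one with a ratio of 1.5 scores about 0.94. Any large circularity gap would therefore mostly reflect lobulated or irregular margins.

One concern is that refinement could move the outlines away from the tissue the clinicians chose. Opening removes narrow protrusions, and an active contour can shrink or settle on a nearby edge. However, a contour started from an expert tracing usually makes local adjustments, roughly a few tenths of a millimetre at this resolution with ordinary settings. On a 19 mm lesion, that changes each dimension by a few percent, and uniform shrinkage barely affects the ratio. Erasing a height-to-width difference of 0.2 would take a directional change of roughly 3 to 4 mm, which is unlikely. Smoothing will probably raise circularity in both groups and narrow the gap somewhat, especially in the smallest lesions, but should not reverse it. Comparing raw and refined masks would show the extent.

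Size could also confound the comparison, since follicular carcinomas are often larger, and the biggest lesions may exceed the field of view. Diameter adjustment addresses the former, while a mean of 19 mm implies that few lesions will be truncated, and those can be excluded.

Under the stated supposition, follicular carcinomas should show higher circularity and a lower height-to-width ratio, near or somewhat below 1. Papillary carcinomas should show lower circularity and ratios more often above 1. The distributions will overlap, and the circularity difference may be only a few hundredths unless the margins also differ.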